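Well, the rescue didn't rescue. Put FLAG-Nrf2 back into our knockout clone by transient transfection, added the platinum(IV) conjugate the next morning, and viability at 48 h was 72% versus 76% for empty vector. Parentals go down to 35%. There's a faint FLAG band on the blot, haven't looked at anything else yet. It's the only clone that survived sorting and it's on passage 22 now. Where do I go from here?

My best bet is that too few cells expressed Nrf2, so the rescue hasn't really been tested. If only 10% were transfected, even complete rescue in those cells would take you from 76% to about 72%. The faint band can't settle this, because KEAP1 keeps Nrf2 levels low anyway.

Repeat the transfection with a little GFP plasmid, count positive cells at dosing, and measure NQO1 or GCLM transcripts at 24 and 72 hours against empty vector and parentals. If few cells are green, sort them or make a stable, ideally inducible, lentiviral pool. If delivery is good but targets stay low, verify the construct and try the stabilised E79Q or T80K mutant. If targets rise late, wait 48 hours before dosing. Then run a full dose response.

If Nrf2 activity returns and the cells remain resistant, suspect the clone. That's a real possibility with a sole survivor at passage 22, particularly as Nrf2 loss usually sensitises cells to cisplatin. Thaw your earliest vial and compare the two passages, including cisplatin to see whether resistance extends beyond your conjugate.

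If cisplatin still works, Nrf2 loss may be slowing the reduction that activates platinum(IV), so even successful rescue wouldn't prove Nrf2 is the target. Evidence is mixed, so compare uptake (total cellular platinum) and release (the DNA-bound fraction) with parentals over time. Lower release with similar uptake indicates impaired activation, which glutathione levels can't establish or exclude.

Meanwhile, I'd test two independent Nrf2 siRNAs or fresh knockout pools in the parentals. If confirmed depletion reproduces the resistance, the stable rescue is worth building. If it doesn't, derive several new clones before relying further on this one.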